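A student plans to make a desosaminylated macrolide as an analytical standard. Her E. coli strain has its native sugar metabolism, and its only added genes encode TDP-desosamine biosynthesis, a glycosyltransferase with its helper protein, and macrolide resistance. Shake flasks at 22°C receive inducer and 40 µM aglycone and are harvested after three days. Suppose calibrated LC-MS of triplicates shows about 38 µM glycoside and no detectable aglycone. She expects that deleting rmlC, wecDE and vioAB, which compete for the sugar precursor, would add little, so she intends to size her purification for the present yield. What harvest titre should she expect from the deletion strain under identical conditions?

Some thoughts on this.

I start with the mass balance. Each glycoside molecule needs one fed aglycone, and this strain cannot make its own, so 40 µM is the ceiling. At 38 µM she already has 95% conversion, with no detectable substrate left.

The deletions do have a sensible rationale, since those native pathways draw on TDP-4-keto-6-deoxyglucose, which desosamine biosynthesis also needs. But extra sugar donor raises the final titre only if there is acceptor left to use it. Conversion might finish sooner, which a harvest at three days would not reveal.

Could the 38 µM be misleading? A permissive glycosyltransferase might attach a native sugar, but the likely alternatives differ in mass from desosamine, so calibrated LC-MS of the intended product would not count them. Even if the entire missing 2 µM were such byproducts, recovering it would add only about 5%, probably comparable to the measurement error. Product toxicity also seems a small concern, given the resistance gene and the nearly complete conversion. Deleting wecDE disrupts enterobacterial common antigen synthesis and could stress the envelope, but that might lower production and cannot lift the ceiling.

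I would expect about 38 µM from the deletion strain, assuming it grows comparably, and no more than about 40 µM. I am very confident there is no substantial gain available at this feed, so she should size the purification for her present yield.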